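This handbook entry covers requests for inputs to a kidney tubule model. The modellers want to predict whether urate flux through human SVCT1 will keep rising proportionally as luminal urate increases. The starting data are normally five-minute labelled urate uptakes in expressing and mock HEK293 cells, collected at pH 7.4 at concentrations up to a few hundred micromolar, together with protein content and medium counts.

1. Plan a series at pH 10, where 1.5 mM urate is workable. The prediction depends on Km, which the nearly linear neutral data cannot establish.
2. Expect essentially full activity over five minutes. Discounting for dianion formation and alkaline stress can underestimate SVCT1 uptake more than twofold.
3. Verify this with 10 µM tracer, because supporting data are few. Compare sodium-matched buffers at both pH values, with 20 mM CAPS at pH 10.
4. Divide cellular counts/mg/min by medium counts/µL and subtract mock clearance to isolate SVCT1. Proceed if the ratio between buffers and its confidence interval support similar uptake, with intact cells and a linear time course. Otherwise, supply neutral clearance alone.
5. Run the series, multiply clearance by concentration and fit v = Vmax × S/(Km + S). Use total urate, and never scale Vmax up for supposed alkaline losses, which would inflate modelled flux.
6. Supply the constants as pH 10 estimates for sensitivity analysis. Km lies near the top dose, and urate inhibits ascorbate uptake at pH 7.4 more strongly than that Km predicts, so physiological saturation could begin earlier.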